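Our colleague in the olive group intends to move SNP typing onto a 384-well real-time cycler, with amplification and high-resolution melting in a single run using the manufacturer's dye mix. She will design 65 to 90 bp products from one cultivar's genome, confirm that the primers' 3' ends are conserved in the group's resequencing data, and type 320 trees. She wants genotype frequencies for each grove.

The cycler records fluorescence as the products come apart, and heterozygotes stand out because some of their strands pair imperfectly and melt early. Scoring assumes that all heterozygotes at a marker look alike. Yet one that is also heterozygous within a primer site, 5' end included, can look different enough to be hard to call. The effect is known in pummelo on a LightScanner with LCGreen Plus. Its size under her conditions is uncertain, so she should test for it.

The main change is to extend her conservation check over the full span of both primers, with backup markers ready. She should then run roughly 24 trees from across the groves, examine normalised and derivative traces, and verify each cluster, homozygous ones too, by sequencing with external primers.

At any stage, atypical heterozygotes should be left out of the counts until rerun next to a standard heterozygote and both homozygotes. If the rerun is normal, she can score them. If the additional shape remains, she should move to a backup marker.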